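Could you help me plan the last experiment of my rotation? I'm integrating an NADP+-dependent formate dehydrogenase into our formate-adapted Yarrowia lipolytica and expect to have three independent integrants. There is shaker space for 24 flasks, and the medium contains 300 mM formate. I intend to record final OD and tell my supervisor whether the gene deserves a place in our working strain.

Give half of those flasks the antioxidant butylated hydroxytoluene (BHT) at 10 mg/L. The parent and three integrants, treated and untreated in triplicate, fill your shaker exactly. Vortex in 1 µL of a 10 g/L acetone stock per mL, and put the same volume of acetone in the rest.

Plain medium could make you reject a good gene. This enzyme leaves growth unchanged on its own, while with BHT it gives around twice the final OD. The parent gains nothing from BHT. This is known for dilute cultures of one evolved lineage at your formate concentration, so don't promise it for dense ones.

At harvest, calculate integrant OD over parent OD for each treatment. You want a ratio above one with BHT that also exceeds the untreated ratio by more than replicate scatter. If everything improves equally, you have only relieved general stress.

Next, check reactive oxygen species (ROS) in all groups, since raising NADPH has opposite effects in different labs' hands. Incubate with 20 µM dichlorofluorescin diacetate for 30 minutes, excite at 485 nm, read at 535 nm and divide by OD. Grow on glycerol plus formate if you need more cells. The stain won't explain any change it shows.

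Should BHT neither help the integrants grow nor push their ROS clearly under the untreated parent's, try six hours of 10 µM menadione in the precultures. Should ROS fall that far with no advantage over the protected parent, look at enzyme flux, ATP and assimilation. A silent or inactive enzyme needs repairing or dropping, while one that gives the predicted gain unaided, without extra ROS, can simply stay.

If the integrants win only under protection, recommend keeping the gene and overexpressing SOD3 or GSR1 with it. Repeat the stain on that combined strain, and verify its gain as dry weight per formate consumed.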